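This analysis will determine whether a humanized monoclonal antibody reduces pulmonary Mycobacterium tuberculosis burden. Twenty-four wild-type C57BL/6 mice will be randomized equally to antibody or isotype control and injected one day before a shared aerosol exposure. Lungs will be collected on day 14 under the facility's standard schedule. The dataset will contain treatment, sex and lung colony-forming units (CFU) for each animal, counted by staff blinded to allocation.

Lung counts can reveal protection only when control burdens leave room for a measurable fall. In mice with humanized Fcγ receptors, two-week burdens can be unusually low, which favors harvesting near day 21 after a second dose. Here only the antibody is humanized, and the recipients are wild-type, so day 14 will be retained. After confirming that controls lie well above the detection limit, we will compare log10 CFU by Welch's t-test and report the difference with its 95% confidence interval. If any counts are undetectable, a left-censored Tobit model will be used instead.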